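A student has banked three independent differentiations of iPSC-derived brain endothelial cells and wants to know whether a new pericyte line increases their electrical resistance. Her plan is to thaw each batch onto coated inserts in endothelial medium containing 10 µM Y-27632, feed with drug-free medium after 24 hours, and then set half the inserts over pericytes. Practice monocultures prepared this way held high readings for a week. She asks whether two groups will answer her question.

Run the two-group comparison as planned, and take a reproducible increase as evidence that the pericytes tighten the barrier.

Such a comparison becomes misleading when endothelial cells are plated without ROCK inhibitor, as often happens with freshly dissociated cells. The monoculture may then reach only about half its potential resistance, and pericytes can create an apparent doubling by repairing the deficit. This student's cells all receive Y-27632 during their first day, and her monocultures are already strong and durable. She has no need for extra groups lacking the drug.

For each differentiation, she should prepare one suspension and distribute it evenly among collagen IV/fibronectin-coated inserts, allowing two per group. A coated insert without cells serves as the blank. At 24 hours, she changes the medium in both compartments, so that the pericytes are spared exposure to the drug.

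She then moves the coculture inserts over pericytes growing on the well floor, starting at about one pericyte for every five endothelial cells. Pericytes must stay off the seeding surface, where they can severely disrupt the barrier. Both groups remain in endothelial medium on the same feeding schedule.

Resistance is read daily for seven days and converted as follows:

TEER (Ω·cm²) = (sample resistance − blank resistance) × filter area.

After averaging the duplicates, she reports the absolute peaks and plots each time course relative to the monoculture peak of the same differentiation. The groups are compared within batches, giving three independent paired observations.

If the cocultures consistently exceed the controls, the new line enhances paracellular tightness under these conditions. If the curves overlap, she should report that no gain was detected, which is a plausible outcome for well-plated cells. Three differentiations can miss a small benefit, and more would narrow the uncertainty. Neither outcome shows whether the pericytes alter transcytosis, which requires a different assay.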